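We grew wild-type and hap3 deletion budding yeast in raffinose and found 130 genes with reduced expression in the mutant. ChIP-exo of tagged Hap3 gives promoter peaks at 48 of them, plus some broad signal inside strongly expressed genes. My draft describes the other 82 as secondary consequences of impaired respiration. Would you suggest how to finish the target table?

Some of those 82 are probably direct. With Hap2/3/5, expect ChIP-exo to overlook roughly a third of occupied sites, especially from 200 bp upstream to 100 bp downstream of the start site. Genes at those sites depend on the complex about as often as genes with peaks.

Rebuild the table from a motif scan of every promoter, covering that whole window. Enter peak plus motif as likely direct, motif only as candidate direct, and neither as likely indirect. Disregard the broad gene-body signal. Other good ChIP data can promote candidates, though repeated absence cannot eliminate them.

Resolve the rest by motif mutation or UV footprinting. For footprinting, collect deep, replicated CPD-seq from irradiated cells and naked DNA, normalized by total dipyrimidine reads. Around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)]. Train a random forest on the most informative positions, using known sites against several thousand motifs at least 100 bp inside coding regions. Cross-validate, then confirm that footprints disappear in your deletion strain, withheld from training. Footprints establish occupancy only, and faint ones can escape detection.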